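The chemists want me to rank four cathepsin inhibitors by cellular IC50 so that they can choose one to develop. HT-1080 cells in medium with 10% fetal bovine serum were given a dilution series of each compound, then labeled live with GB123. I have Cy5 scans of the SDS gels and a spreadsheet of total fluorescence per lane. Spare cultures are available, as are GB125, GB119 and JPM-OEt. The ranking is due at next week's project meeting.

Before fitting anything, I need to replace those lane totals. GB123 labels serum albumin independently of its warhead, and the label remains through SDS-PAGE. Each total therefore probably includes a strong 66 kDa band that blocking cathepsins will not remove. The curves would level off above zero, making a complete inhibitor look partial and pushing the apparent 50% point to higher doses, or out of reach. Uneven albumin carryover could even reorder the compounds.

1. I will establish the band pattern on spare cultures, using one hour of 50 µM JPM-OEt or 0.1% DMSO and then four hours of each probe at 1 µM. One culture will get vehicle only.
2. I will scan that whole gel. Albumin should be bright with GB123 and the inactive amide GB125, should persist after JPM-OEt, and should be faint with quenched GB119. A bright GB125 lane alone is no reason to reject the assay.
3. I will select the bands, at about 24–35 kDa, that JPM-OEt removes and GB125 does not produce. Any GB125 signal in that range needs explaining before I continue.
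4. I will return to the original scans and integrate each selected band, subtracting local background and correcting for loading. This step matters most. Subtracting a standard albumin percentage will not do, because no general ratio is known.
5. I will calculate percent inhibition as 100 × (1 − treated band / DMSO band), using the DMSO lane on the same gel.
6. I will fit inhibition against log concentration separately for cathepsins B and L, and rank the apparent IC50 values with their uncertainties.

Repeating everything with GB119 would reduce background but could lose the cathepsin B ranking. The albumin behavior rests on limited, qualitative evidence, so I will show the chemists our own control gel alongside the curves.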